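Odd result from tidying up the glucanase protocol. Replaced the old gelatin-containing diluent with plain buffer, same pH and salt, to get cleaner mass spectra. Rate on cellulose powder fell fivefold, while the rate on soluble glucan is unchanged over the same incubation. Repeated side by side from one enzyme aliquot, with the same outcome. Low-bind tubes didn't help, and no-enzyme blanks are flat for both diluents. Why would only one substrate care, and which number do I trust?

My best bet is that the gelatin was blocking non-productive binding to the cellulose. The powder offers a large surface that can trap dilute enzyme, whereas soluble glucan offers none. The unchanged soluble rate and the low-bind result argue against loss in the diluent or on the tubes.

Both numbers are real. I'd use the soluble rate to measure active enzyme, and the gelatin rate for comparison with earlier work, stating the diluent. Even that may underestimate activity on cellulose, since routine carrier levels may only partly block the fibres. The plain-buffer rate describes what your mass spectrometry digests will do.

Next I would:

1. Add gelatin back at the old concentration, with 0, 0.1, 1, 3 and 5% (w/v) BSA in parallel, on both substrates and with matching blanks. Rescue by both proteins would indicate a general carrier effect. The dose needed may vary by enzyme, so compare substrates at the lowest one giving a near-maximal cellulose rate.
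2. Incubate enzyme with powder, with and without gelatin, then spin and assay the supernatants on soluble glucan, subtracting carried-over sugar. Greater depletion without gelatin would support adsorption.
3. Shake enzyme without powder in both diluents, if only the cellulose assay is normally shaken. Lost activity would point to denaturation at the air interface, calling for gentler mixing.

For clean spectra, you can pre-coat the powder with gelatin or BSA and rinse off the excess, checking that the rate recovers. Failing that, keep the carrier and remove it with graphitised carbon cleanup, or simply use more enzyme. Avoid Tween and PEG, which would swamp the spectra.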